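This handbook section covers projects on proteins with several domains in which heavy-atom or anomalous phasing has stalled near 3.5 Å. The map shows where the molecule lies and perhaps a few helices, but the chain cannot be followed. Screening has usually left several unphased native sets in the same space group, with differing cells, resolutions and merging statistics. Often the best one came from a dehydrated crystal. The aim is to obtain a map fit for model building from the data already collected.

1. Rank partners by cell difference from the phased crystal. Shrinkage near 6% can signal domain motions that defeat one averaging operator.
2. Average first with a close partner, even if its resolution and Rmerge are worse, refining a near-identity operator. About 1–2% can suffice, whereas identical cells add little.
3. Check for better connectivity, because these percentages rest on thin evidence and are not thresholds.
4. Place each domain's improved density separately in the shrunken crystal by molecular replacement, since separate searches allow for movement between domains.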